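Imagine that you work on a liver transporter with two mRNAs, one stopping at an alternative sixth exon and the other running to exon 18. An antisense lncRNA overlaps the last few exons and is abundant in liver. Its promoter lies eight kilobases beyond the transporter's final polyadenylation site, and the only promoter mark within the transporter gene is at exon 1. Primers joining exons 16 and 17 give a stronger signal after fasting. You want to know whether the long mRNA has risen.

Start by placing the antisense promoter on the map relative to your amplicon. Here it sits outside the gene, past the last exon. Even if it fired in both directions, its sense product would travel away from the transporter and could never acquire exons 16 and 17.

Position matters because a promoter inside a gene, ahead of the amplicon, can make a sense RNA that splices a new first exon onto the host's later exons. That happens at Trdn in mouse heart, where the forward primer has to go upstream of the internal promoter. Your transporter has no such start site, so keep the primers you have.

The overlap itself is handled by requiring a spliced product, because the antisense RNA does not carry the host's exon junction. Confirm a single band of the expected size, measure amplification efficiency, and normalise to reference genes unaffected by fasting. If the increase holds across animals, read it just as you first intended: fasting has raised the long mRNA.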